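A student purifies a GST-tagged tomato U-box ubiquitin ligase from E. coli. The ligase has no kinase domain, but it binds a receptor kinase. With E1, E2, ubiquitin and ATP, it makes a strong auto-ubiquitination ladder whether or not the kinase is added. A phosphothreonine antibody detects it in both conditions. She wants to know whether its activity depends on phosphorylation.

**1. Does the ladder without kinase show that phosphorylation is unnecessary?**

It does not. E. coli has its own Ser/Thr kinases, which may have modified and activated the ligase during expression. Both reactions could therefore contain phosphorylated ligase. Evidence on how commonly this occurs is thin, so she must check her preparation.

**2. Which samples should she compare?**

She needs untreated, mock-treated, dephosphorylated and rephosphorylated ligase. She can start with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, raising the dose until the signal stops falling. After repurifying, she incubates portions with ATP and active or kinase-dead kinase for one hour at 30°C. She divides each phospho-signal by its GST signal and assays equal amounts, checking that ubiquitinated kinase is not contributing to the ladder.

**3. How should she interpret the outcome?**

If signal and activity drop together and return with active kinase, phosphorylation probably promotes activity. The recovery matters because handling damage could also weaken the ladder. If activity survives verified dephosphorylation, phosphate is dispensable in this assay.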